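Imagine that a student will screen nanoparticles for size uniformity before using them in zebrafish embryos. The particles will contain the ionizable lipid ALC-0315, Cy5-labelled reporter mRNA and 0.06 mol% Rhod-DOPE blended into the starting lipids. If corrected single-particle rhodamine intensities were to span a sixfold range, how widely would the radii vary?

Which estimate should come first?

Start with 6^(1/3), or about 1.8-fold. Premixed Rhod-DOPE tracks volume in MC3 mRNA particles, where a square root would exaggerate this spread to 2.4-fold.

What could report area instead?

First try 0.35 mol% Atto-488-DMPE-PEG, replacing equal unlabelled PEG-lipid.

Does volume scaling carry over to ALC-0315?

That is unproven, so plot log rhodamine against log Cy5 for loaded particles. Assuming uniform loading, keep the cube root if the slope is near 1, meaning that their ratio is size-independent.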